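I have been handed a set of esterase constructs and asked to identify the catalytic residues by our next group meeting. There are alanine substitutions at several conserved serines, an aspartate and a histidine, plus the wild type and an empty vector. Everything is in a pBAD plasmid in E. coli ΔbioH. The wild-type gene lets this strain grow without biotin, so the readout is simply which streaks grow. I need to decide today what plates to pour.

A quick answer from induced plates could cross off the very serine I am looking for. Each cell needs only a few hundred biotin molecules, and 0.02% arabinose raises expression roughly fiftyfold. That much of a crippled enzyme could cover the demand. Induction might also make an active esterase fail, if it cleaves an earlier pathway intermediate. So my verdict has to come from uninduced cells.

My base will be M9 agar with 0.2% glycerol, which permits basal expression, 0.05% vitamin-free Casamino acids and the plasmid's antibiotic. I need three versions. The deciding plate gets 0.1 U/mL avidin from the start to mop up stray biotin, and no arabinose. The second gets the same avidin plus 0.02% arabinose. The third gets biotin and no avidin, to show that the strains are viable. Every mutant and both controls go on all three.

I will read the controls first. Without inducer, the wild type must grow well and the empty vector must fail. If the wild type struggles, I will raise arabinose from zero and score at the first level that works.

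What if a serine mutant grows only when induced? I will call it severely impaired and a strong candidate for the nucleophile. I cannot count on that pattern, since the evidence for it is slim and the residual activity is unexplained. A mutant that fails on both biotin-free plates is therefore a candidate too. Anything matching the wild type uninduced probably has its catalytic residues intact. If they all grow uninduced, I will try glucose or a lower-copy vector, and confirm that the wild type still complements before excluding anything.

Finally, an unstable protein could give the same streaks. I will purify the candidates and compare them with the wild type at 3, 10, 30 and 100 nM, because excess enzyme could fool me in a tube as well.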